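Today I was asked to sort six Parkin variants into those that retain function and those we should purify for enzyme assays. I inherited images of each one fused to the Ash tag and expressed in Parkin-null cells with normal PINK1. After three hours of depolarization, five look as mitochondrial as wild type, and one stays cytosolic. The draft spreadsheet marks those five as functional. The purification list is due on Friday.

Normally I would take translocation as a sign of working ligase, but with these fusions a dead enzyme could pass. The shortcut depends on Parkin needing to add ubiquitin, which PINK1 turns into further docking sites. Ash forms oligomers, so one subunit holding existing phospho-ubiquitin can probably tether many others. Even inactive C431A translocates this way. Switching to GST won't help me, because a dimer is enough.

So I can't clear those five yet. I'll remake them with HA and run wild type and C431A under both tags. I expect HA-C431A to stay largely diffuse and Ash-C431A to reach mitochondria. Adding A320R to Ash-C431A should abolish that, which would confirm dependence on phospho-ubiquitin binding. Everything gets a vehicle control and three experiments, each with over 100 cells scored.

Variants that move only with Ash go on the purification list as possible catalytic defects, along with the one that never moved. This rescue is known only from overexpression in one line, so I'll rely on my own controls and claim nothing about mitophagy.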